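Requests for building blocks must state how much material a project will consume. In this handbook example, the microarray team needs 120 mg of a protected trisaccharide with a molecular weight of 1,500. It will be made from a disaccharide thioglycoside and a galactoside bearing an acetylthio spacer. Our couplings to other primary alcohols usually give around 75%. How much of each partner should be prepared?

1. **Specify donor preactivation before calculating anything.** Premixing can waste nearly the whole stock, probably through promoter attack on the spacer's thioester. Activating first can restore roughly 70%.
2. Budget for 50%, because supporting evidence is limited. Acceptor required equals mass/(molecular weight × yield), so 120/(1,500 × 0.50) gives 0.16 mmol. At 0.9 equivalent, this requires 0.18 mmol of donor. Allow extra for a pilot.
3. Begin the pilot with donor alone in dry dichloromethane (0.1 M), dried over 4 Å sieves for 30 minutes. At −78 °C, add 3 equivalents of AgOTf, then 1.0 equivalent of p-toluenesulfenyl chloride five minutes later. Excess would endanger the spacer.
4. Withhold acceptor until both color and donor (by TLC) have disappeared, indicating spent promoter. Add it slowly, warm to −20 °C over an hour, and quench with diisopropylethylamine on completion.
5. Verify product mass and S-acetyl NMR signals, since only intact linker is useful for arrays. Recalculate from the isolated yield before committing the remainder.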